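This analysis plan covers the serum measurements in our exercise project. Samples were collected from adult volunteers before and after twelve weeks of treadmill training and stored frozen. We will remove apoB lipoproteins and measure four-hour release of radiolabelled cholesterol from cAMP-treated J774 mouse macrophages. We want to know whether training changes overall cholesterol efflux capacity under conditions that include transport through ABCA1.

Run each volunteer's two samples on the same plate of cAMP-treated cells, and use total efflux as the outcome. Keeping the pair together prevents plate variation from appearing as a training effect.

Interpreting this total becomes a problem when the serum comes from mice. ABCA1 may then supply only about 1 percentage point of a 10-12% total, so the result says little about that transporter. Here the cells are murine, but the serum is human, and ABCA1 contributes substantially with human serum. The standard assay therefore suits the question, and we will proceed as follows.

1. Add 0.4 volumes of 20% PEG 8000 to each serum, centrifuge, and retain the supernatant.
2. Incubate the labelled cells with 0.3 mM cpt-cAMP for 16-18 hours, then wash them.
3. Apply supernatant at 2.8%, equivalent to 2% serum, to triplicate wells for four hours. Put serum-free blanks and a pooled reference serum on every plate.
4. Confirm induction in control wells, where efflux to lipid-free apoA-I should be several times higher with cAMP than without it.
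5. Count the medium and cells. Calculate 100 × medium counts / (medium + cell counts), subtract the blank, and average the replicates. Use the reference serum to monitor drift between plates.
6. Subtract each volunteer's baseline value from their value after training. Report the mean change with its 95% confidence interval and a paired test, counting people as the replicates.

We will describe the outcome as total cholesterol efflux capacity of cAMP-treated cells, which includes a substantial ABCA1 contribution. Assigning a change specifically to ABCA1 would require untreated wells for every sample, but our question about overall capacity does not call for them.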